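When does an empty result mean only that we looked too soon?

Toxoplasma survival is counted from the holes that parasites clear in a sheet of host cells. Mutants with impaired mitochondrial DNA repair can withstand atovaquone but grow slowly in it. They leave no holes at the standard week, and need about twelve days to be counted.

Mouse cerebellar neurons depleted of DPP6, a partner of ion channels, can differ little from controls early in culture. The electrical difference is much clearer from two weeks onward, probably through maturation. Both assays report absence when the signal has not had time to develop.

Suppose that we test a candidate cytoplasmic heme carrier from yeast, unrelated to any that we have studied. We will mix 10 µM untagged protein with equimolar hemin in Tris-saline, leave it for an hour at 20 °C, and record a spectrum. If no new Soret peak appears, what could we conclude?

This is again a lone observation of something whose speed is unknown, and it cannot separate delay from inability. The missing peak is like the missing holes, so "does not bind" could dismiss a true carrier. We could say only that no peak appeared within an hour without reductant.

The reductant matters because a TANGO2-family protein can take over four hours to give a peak with ferric hemin, and gives an earlier, larger one with DTT. For the yeast protein this is a suspicion, to be checked as follows.

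1. Prepare the mixture with and without 5 mM fresh DTT.
2. Include hemin-only and protein-only controls for each, since DTT can change heme's spectrum.
3. Incubate in the dark, scanning at the start, at 30 minutes and hourly for six hours.
4. Subtract the controls and look for growth near 412 nm.
5. If a peak develops, titrate at its plateau time. Otherwise, report the duration and both conditions with the negative result.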